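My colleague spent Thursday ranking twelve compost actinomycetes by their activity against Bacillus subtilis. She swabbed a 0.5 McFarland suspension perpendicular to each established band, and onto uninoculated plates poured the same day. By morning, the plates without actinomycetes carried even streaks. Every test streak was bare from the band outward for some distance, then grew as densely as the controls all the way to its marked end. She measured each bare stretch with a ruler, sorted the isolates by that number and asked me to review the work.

Her measurement is appropriate, and the ranking can go ahead.

A ruler reading beside the producer misleads when an indicator grows close to the band but is thinned or missing farther along. In that arrangement, called a paradoxical zone, the reading stops at the first growth and leaves out the inhibition beyond it. An active isolate can even receive a zero.

What settles the matter here is how the streaks continued. Each had one bare stretch that began at the band, followed by growth matching the control right to the end mark. There is no further inhibition for the ruler to miss. Because the affected stretch starts at zero, its length is exactly the gap she wrote down. The even controls also show that the swab delivered enough cells along the full stroke.

She can finish in the ordinary way.

1. Keep the distance in millimeters from the edge of the band to the start of indicator growth as the score, using the same endpoints on every plate.
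2. Enter each value with the isolate, indicator, medium and incubation times, and file the photographs or plate notes alongside it.
3. Where replicate plates exist, report the mean and spread. If a choice depends on a small difference between single plates, repeat those isolates before separating them.
4. Sort from the longest gap to the shortest, and take the leading isolates into the planned follow-up.

The report should describe the ranking as inhibition of this Bacillus strain on this medium. Gap length depends on how much compound is made and how well it diffuses, as well as on the indicator's sensitivity, so it does not give the potency of a purified substance.

I see no reason to rescore these plates or add columns to her table. One number per streak captures what happened.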